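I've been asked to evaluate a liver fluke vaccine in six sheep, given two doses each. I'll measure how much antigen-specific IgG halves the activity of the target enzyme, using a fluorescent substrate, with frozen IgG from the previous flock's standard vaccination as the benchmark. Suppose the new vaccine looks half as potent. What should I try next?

My first impulse would be to reformulate, but each side of that ratio rests on a single run. Individuals within a run share whatever was peculiar to it, so their scatter understates how far a repeat could move. Lifespan researchers meet this when a treatment convincingly seems to slow aging in one cohort and not in the next, probably in part because husbandry shifts the timing of deaths.

My runs are flocks, and changing vaccine also changes flock. I could end up discarding a good formulation. In rabbits, limited evidence shows potency per microgram of specific IgG shifting two- to threefold between identically vaccinated cohorts, for unknown reasons. In sheep I can only suspect it.

So next I'd randomize one flock among new vaccine, standard vaccine and negative control, dose and bleed them together, and compare only those groups. Retesting frozen IgG can't remove a flock difference, but I'd include it separately. Departure from its original values would suggest drift or storage damage. If it holds steady yet differs from the fresh standard group, I'd suspect flock or vaccine lot.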